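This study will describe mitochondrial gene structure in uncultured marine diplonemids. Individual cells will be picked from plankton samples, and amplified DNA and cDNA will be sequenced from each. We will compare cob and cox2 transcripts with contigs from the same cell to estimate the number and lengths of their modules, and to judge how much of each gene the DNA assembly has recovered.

A hasty analysis would report every unaligned stretch as an unrecovered module, which could overstate both fragmentation and DNA dropout. Conventional aligners penalise the dense A-to-I and C-to-U editing found near many junctions in cultured diplonemids. In Hemistasia phaeocysticola cox1, some apparent mini-modules match neighbouring flanks when these substitutions are admitted, plausibly because they are edited termini. Our cells and genes lie outside that known case, so each gap will be assessed separately.

First, we will anchor modules by conventional alignment. Transcripts with nothing left over except appended uridines and a poly(A) tail will need no further work.

Second, as the principal analysis, we will prolong the alignments on both sides of every gap into their genomic flanks, in transcript orientation. Matches will include genomic A with cDNA G, genomic C with cDNA T, and known DNA variants. Up to about 50 untemplated Ts will be permitted after the upstream module.

Third, many shuffled copies of each flank will pass through the identical procedure. A module will be extended only when its own flank scores clearly above these controls. Editing sites will be recorded only after that cell's DNA reads exclude genomic variation.

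Fourth, stretches without such a fit will remain unassigned and be sought in all contigs and raw DNA reads at the same tolerance. Long stretches fitting neither flank will be pursued as missing modules, potentially on chromosomes that failed to amplify.

Fifth, stretches of several nucleotides will never be assigned from alignment alone, because chance matches could remove true modules and introduce false edits. We will inspect the neighbours' unspliced precursors for edited copies between the module body and untrimmed flank. Their presence will support extension, while their absence will carry no weight because editing could follow trimming.

We will annotate an additional module where a stretch has a unique locus and its own precursor, and calculate module counts and gene recovery from the revised map, listing unassigned stretches separately.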